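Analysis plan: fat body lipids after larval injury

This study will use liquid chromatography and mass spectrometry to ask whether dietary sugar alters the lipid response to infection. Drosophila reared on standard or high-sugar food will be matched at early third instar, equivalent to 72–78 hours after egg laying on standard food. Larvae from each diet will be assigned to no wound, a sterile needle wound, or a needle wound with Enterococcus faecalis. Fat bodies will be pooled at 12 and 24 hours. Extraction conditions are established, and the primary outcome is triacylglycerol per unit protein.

All punctures will be made under mineral oil. Larvae pierced in PBS regularly expel gut and fat body because their contents are pressurized, and the same risk applies in bacterial suspension, even with a fine needle. Normalization cannot correct for damage to the organ being analyzed.

Samples will be prepared as follows.

1. Pipette 50 µL of mineral oil onto about eight stacked sheets of parafilm.
2. Rinse the larvae. Briefly dip the infection group in bacteria at OD600 10 in PBS, which leaves a coating that infects under oil.
3. Move coated larvae into the pool, and place the other groups directly in separate, clean oil.
4. Pierce the wound groups laterally in abdominal segment 7 or 8 with a tungsten needle tapered to about 1 µm.
5. Hold all groups in oil on ice for ten minutes, then reject any animal with tissue outside its body.
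6. Return larvae to fresh food of their assigned diet. At harvest, accept wounded animals only if the site bears a melanized clot.

Support for oil is qualitative, and these settings have not been optimized. A pilot on each diet will therefore record extrusion after the hold and next-day survival to set starting numbers. Frequent extrusion will prompt a check that the site is submerged, followed by a check of needle depth.

Infection will be verified in companion larvae by bacterial 16S rRNA relative to a host reference transcript, with uninfected larvae defining the gut flora background. Immune gene induction alone will not qualify.

Log triacylglycerol per unit protein will be modeled on diet, treatment, time and their interactions, with independently reared pools as replicates. Because injury itself can shift lipid metabolism transcripts, both controls will be collected at each time. The primary contrast is infected minus sterile-wounded, compared between diets. Exclusions will be reported by group.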